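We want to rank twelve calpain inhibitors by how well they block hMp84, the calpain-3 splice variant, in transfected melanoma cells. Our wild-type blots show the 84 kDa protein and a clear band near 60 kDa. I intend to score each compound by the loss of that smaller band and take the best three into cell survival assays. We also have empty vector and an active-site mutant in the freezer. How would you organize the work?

First blot the untreated mutant beside the wild type, because it approximates complete inhibition. Compare fragment signal divided by fragment plus full-length signal. In melanoma cells, expect substantial full-length protein and similar fragments from both, although essentially only the wild type harms the cells. Inactivation removes only self-cleavage, and other proteases probably supply the rest. The evidence is limited, so confirm this in your line.

If the fractions are close, abandon the 60 kDa score, which could reject good inhibitors and reward those blocking other enzymes. Rank instead by cleavage of a substrate that distinguishes wild type from mutant.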